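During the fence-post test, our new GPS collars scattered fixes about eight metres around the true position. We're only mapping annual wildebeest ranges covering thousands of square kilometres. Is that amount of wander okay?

Yes, that's fine. Eight metres is normal for GPS collars and negligible at your scale. A range of 3,000 square kilometres is about 60 kilometres across, so the error would be thinner than the boundary line on your map. You don't need to correct for it, and can simply quote the test result in your methods.

Your range estimates will depend far more on which animals you collar, whether the collars last the full year, and which estimator you use. A fix every two to four hours is ample for annual ranges and spares the batteries. Spread the collars across different herds, and use the same estimator throughout. Autocorrelated kernel density estimation in the R package ctmm suits resident animals, while Brownian bridges are better for mapping migration routes.

Before deployment, use the test data to confirm that each collar logged and transmitted nearly all its scheduled fixes, and check the VHF beacons and any drop-off settings. When the real data arrive, remove the occasional wild fix that implies an impossible speed, and trim off everything recorded before fitting, so your fence post doesn't end up in a wildebeest's range.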